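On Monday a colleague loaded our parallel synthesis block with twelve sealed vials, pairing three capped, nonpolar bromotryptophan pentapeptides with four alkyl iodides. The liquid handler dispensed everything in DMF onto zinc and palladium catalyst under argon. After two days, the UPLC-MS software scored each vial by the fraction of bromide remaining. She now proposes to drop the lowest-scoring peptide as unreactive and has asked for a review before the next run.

The scores do not yet justify dropping anything. Neat DMF can leave hydrophobic peptides largely undissolved, and such reactions tend to stall and debrominate. The block may therefore be ranking solubility, and the liquid handler may have delivered uneven amounts from suspensions. Even a high score can conceal failure, because bromine loss also consumes starting material.

She should make fresh stocks in anhydrous 3:2 DMF/DMSO, confirm dissolution at working concentration and degas them with argon for 30 minutes. All other liquid additions should preserve that ratio. DMSO is compatible with this Negishi coupling, but switching to it entirely is likely to give less product than keeping DMF in the majority. Since the blends have been tried on only one peptide, spare positions should hold 3:1 duplicates with equal iodide loadings.

The software should report three areas at 220 nm: product, bromide and the debrominated species at 78 Da below the bromine-79 mass. Good vials will show 80–90% product and under 10% debromination. Only then should she compare reactivity.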